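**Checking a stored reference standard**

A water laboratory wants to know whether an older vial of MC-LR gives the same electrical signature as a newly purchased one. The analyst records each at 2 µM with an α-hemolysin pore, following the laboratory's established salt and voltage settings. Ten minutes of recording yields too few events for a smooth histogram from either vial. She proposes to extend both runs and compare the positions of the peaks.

Her plan is sound. A shortage of events at this concentration would suggest overload with wild-type aerolysin in 4 M KCl, which captures microcystins so readily and holds them so long that about 50 nM MC-LR is appropriate. Here the pore is α-hemolysin, for which micromolar loading is normal. She should keep 2 µM, check as usual that events return to baseline, and collect over 500 per vial across at least three pores. She can then calculate each blockade as 100 × (open current − blocked current)/open current and compare the Gaussian peak positions.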